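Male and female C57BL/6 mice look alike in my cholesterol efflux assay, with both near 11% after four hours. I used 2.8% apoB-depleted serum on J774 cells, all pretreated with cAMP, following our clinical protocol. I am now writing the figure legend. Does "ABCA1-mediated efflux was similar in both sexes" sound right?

Write "total efflux was similar; the ABCA1 share was unmeasured but probably small." Your clinical protocol was built for human serum. With mouse serum, ABCA1 probably provides only about 1 of those 11 points, so matching totals could conceal a twofold difference.

To support your original sentence, rerun every serum with and without cAMP, in triplicate or more. Subtract the respective blanks, then untreated from treated efflux, and compare the per-mouse differences, negatives included. This also checks the 1-point figure, which is only a provisional guide.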